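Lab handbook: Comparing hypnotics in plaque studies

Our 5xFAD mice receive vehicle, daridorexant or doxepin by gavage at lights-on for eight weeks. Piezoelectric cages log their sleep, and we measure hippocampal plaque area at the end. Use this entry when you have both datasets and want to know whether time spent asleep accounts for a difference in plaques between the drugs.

The usual approach is to match piezo sleep gains and attribute any plaque difference to something else. However, piezo can score a sedated, awake mouse as asleep, particularly under doxepin, so equal readings can conceal unequal sleep.

1. Record EEG/EMG alongside piezo in a subset under all three treatments, using the study's doses at lights-on, because each drug has its own error. If mice receive several treatments, balance the order and allow washout to limit carryover.
2. Score wake, NREM and REM hourly. Summarize light and dark phases separately, since daily totals can hide false sleep in the active phase.
3. Calculate bias as piezo sleep minus EEG sleep for each treatment and phase. Then use true gain = piezo gain − (drug bias − vehicle bias), because vehicle subtraction removes only shared error.
4. Compare the drugs on EEG total and NREM sleep. Require confidence intervals that exclude differences substantial relative to the gain, since nonsignificance alone proves little. Otherwise, adjust doses using EEG.
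5. Call duration alone insufficient only after confirming the match. Even then, sleep depth may differ.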